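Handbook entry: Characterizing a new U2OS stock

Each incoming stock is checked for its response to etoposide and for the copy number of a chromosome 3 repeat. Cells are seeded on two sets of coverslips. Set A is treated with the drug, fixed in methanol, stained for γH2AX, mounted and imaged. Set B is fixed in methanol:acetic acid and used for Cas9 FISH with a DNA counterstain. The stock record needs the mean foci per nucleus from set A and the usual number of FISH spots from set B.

Process each set by its standard protocol, and take the counts at face value. Fixation needs special planning when a histone must be stained on a coverslip that also receives methanol:acetic acid. The acid extracts histones, so in that case both antibody incubations have to be finished beforehand. Here, set A never meets acid, and set B is read only for DNA.

1. Treat set A with 0, 1, 10 and 100 μM etoposide for two hours. This range shows the baseline as well as the responses to mild and heavy damage.
2. Fix set A in prechilled 100% methanol for 5 minutes at −20°C and wash in PBS. This permeabilizes the cells while leaving γH2AX available for staining.
3. Block in 1% BSA to limit nonspecific binding. Incubate with primary antibody overnight at 4°C, wash, and label with fluorescent secondary for one hour at room temperature.
4. Wash, counterstain and mount set A. A second fixation would serve no purpose, since these cells have no hybridization ahead.
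5. Fix set B directly in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C. Any histone loss is irrelevant to counting DNA spots. Wash three times in PBS to clear the acid before adding enzymes.
6. Carry out Cas9 nickase binding, helicase unwinding and probe hybridization on set B at 37°C. These steps open the target so that the probe can pair with it. Then wash, counterstain and mount.
7. Score about 50 nuclei per condition per replicate, adding more if the spread is wide. Hold the settings constant within each set so that its images are comparable.
8. Enter the two results separately, because they describe different cells.

If the assays are ever merged onto one coverslip, check the stain-then-acid sequence against methanol-only counts first, as labs have had mixed success with it.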